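Reading hastily, I'd take human-type lipids in ancient faeces as proof of a human producer. Yet such specimens can be rich in dog DNA, possibly because dogs ate people's food or excrement. A dog's parasites could end up in our history.

Fly geneticists face something similar. VGAT-Gal4, a tool for targeting neurons that release GABA, also reaches larval cells that make insulin and regulate size. Each identifier can lend one group another's properties.

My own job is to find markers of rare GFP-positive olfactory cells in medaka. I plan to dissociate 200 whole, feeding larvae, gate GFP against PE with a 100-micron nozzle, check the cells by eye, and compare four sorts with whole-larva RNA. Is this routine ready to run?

I too am trusting one identifier among many unexamined sources, and would inherit whatever else it selects. My dogs could be digestive cells, either autofluorescent or weakly expressing GFP. In zebrafish, abundant pancreas-only transcripts can outrank real markers and stress genes despite such gating and inspection. In medaka that is only a suspicion, but I could waste my probes on enzymes.

So it needs a pilot. I'll divide the positive-event rate of nontransgenic siblings by the transgenic rate to estimate autofluorescent contamination, image the viscera, and assay the sort for trypsin, elastase and chymotrypsinogen. Enrichment would mean dissecting out the viscera. Afterwards I'll search down to the known olfactory markers, however low they rank, and validate by in situ hybridization.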